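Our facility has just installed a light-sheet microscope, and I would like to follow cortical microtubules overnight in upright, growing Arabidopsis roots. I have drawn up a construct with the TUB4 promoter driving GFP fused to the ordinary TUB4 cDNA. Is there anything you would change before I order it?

Yes, order it with tubulin's Thr166 changed to alanine (T166A), counting from tubulin's own first methionine. Wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, and no microscope can compensate for that. T166A gives strong root labelling. Keep your native promoter and put GFP at the N-terminus, since driving the fusion from 35S harms seedlings. Before recording overnight, check for distinct root filaments and compare growth with untransformed plants. No growth defects are reported, but that evidence is qualitative, and any measurement of dynamics needs checking against an independent marker.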